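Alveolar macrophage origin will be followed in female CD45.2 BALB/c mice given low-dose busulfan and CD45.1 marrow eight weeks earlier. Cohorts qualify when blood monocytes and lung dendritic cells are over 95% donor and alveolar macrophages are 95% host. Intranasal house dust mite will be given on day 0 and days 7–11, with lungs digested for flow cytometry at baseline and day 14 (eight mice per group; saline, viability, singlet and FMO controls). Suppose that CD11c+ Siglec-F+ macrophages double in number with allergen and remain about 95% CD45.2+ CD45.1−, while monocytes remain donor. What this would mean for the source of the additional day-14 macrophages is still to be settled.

The inference depends on what the CD45 alleles separate at the time of challenge. Low-dose busulfan replaces marrow while largely sparing resident alveolar macrophages, and the qualification criteria confirm that separation directly. If a population of 100 macrophages, five of them donor, gained another 100 from blood monocytes, it would become about half donor. Remaining 95% host instead implies about 95 additional host cells and five donor cells, a difference readily resolved with eight mice per group.

Residual host marrow could undermine this reading if it resumed output during inflammation. However, monocytes remain donor at day 14, and the small host fraction would need an implausibly large recruitment advantage to supply the increase. Donor dominance among lung dendritic cells also shows that graft-derived precursors can enter and populate this tissue.

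The identity of the gated cells matters because house dust mite elicits abundant eosinophils in BALB/c mice, and these express Siglec-F and can acquire CD11c. Yet eosinophils are short-lived products of the replaced marrow, so their inclusion would raise the donor fraction. Recruited macrophages that had engulfed host material would likewise retain their own CD45.1. Neither could account for a doubling of CD45.1-negative cells. Recent recruits that are still low in Siglec-F could lie outside the gate, but that does not alter the origin of those within it.

Finally, host type identifies residence rather than a particular cell of origin. Surviving host interstitial macrophages could in principle contribute, although established alveolar macrophages are capable of self-renewal and are much the simpler source. This limits how precisely the precursor can be named without reopening the distinction between local and circulating origin.

The result would therefore be read, with high confidence, as expansion from host cells resident in the lung before challenge, most probably through alveolar macrophage proliferation, with little monocyte contribution to the CD11c+ Siglec-F+ population by day 14. The design supports that conclusion as it stands and can proceed unchanged.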